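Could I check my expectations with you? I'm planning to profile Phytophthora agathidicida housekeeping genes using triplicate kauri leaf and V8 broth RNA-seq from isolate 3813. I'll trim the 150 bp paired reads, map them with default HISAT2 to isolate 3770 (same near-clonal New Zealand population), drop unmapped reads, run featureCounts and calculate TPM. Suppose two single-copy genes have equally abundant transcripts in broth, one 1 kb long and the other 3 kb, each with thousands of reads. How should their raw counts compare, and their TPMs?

A transcript's fragment count depends on both its abundance and its length. At equal numbers of molecules, a 3 kb transcript supplies three times as much RNA to be fragmented as a 1 kb transcript. TPM divides each count by length and then applies a scaling factor shared by all genes in the sample, so that difference should cancel.

One possible distortion is that reads from isolate 3813 might fail to align to isolate 3770. Default HISAT2 tolerates roughly five high-quality mismatches in a 150 bp read, so substantial losses would require local divergence of around 3%, or sizeable indels. Even a generous rough allowance of one difference per kilobase for these near-clonal isolates gives only 0.15 differences per read. Conserved, single-copy housekeeping genes are especially unlikely to approach the limit, and one would have to lose appreciably more reads than the other to shift the comparison. This risk is negligible here.

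A second consideration is that fragments cannot start at every position along a transcript. With inserts of roughly 250 bp, the effective lengths are about 750 and 2,750 bases, giving a count ratio nearer 3.7 and a TPM about 20% higher for the longer gene if annotated lengths are used. The effect shrinks when the annotation covers only coding sequence and fragments can extend into untranslated regions. It is a modest correction to the expected pattern.

The 3 kb gene should therefore have about three times the raw count of the 1 kb gene, perhaps slightly more, and their TPMs should be approximately equal. For example, 2,000 and 6,000 fragments both become 2,000 fragments per kilobase before the common scaling.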